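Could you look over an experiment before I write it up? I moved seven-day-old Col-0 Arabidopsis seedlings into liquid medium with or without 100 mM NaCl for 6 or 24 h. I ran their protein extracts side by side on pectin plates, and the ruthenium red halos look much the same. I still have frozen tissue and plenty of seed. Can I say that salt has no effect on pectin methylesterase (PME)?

You can say only that extractable activity looks unchanged. Salt seems to stimulate the PME already in the wall, and extraction replaces the ions responsible. I suggest the following plan.

1. Make at least three independent extracts with 500 mM KCl, keeping NaCl out of the buffer.

2. Put the salt in the plate, which is the change that matters most. Run every extract on gels supplemented with water or 100 mM NaCl, using 5 µg protein, matched buffer volumes and boiled controls. Incubate overnight at 37°C, stain, and compare each extract with itself.

3. Prepare alcohol-insoluble residue from your 24 h samples. Boil 2–3 mg twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg sugar on nitrocellulose. Probe for de-esterified pectin with 2F4 and LM18, since LM19 and LM20 alone could miss the change.

4. Repeat the blot on seedlings given salt plus the PME inhibitor epigallocatechin gallate.

If salt enlarges halos and causes wall de-esterification that the inhibitor lessens, report activation in the plant as a supported inference.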